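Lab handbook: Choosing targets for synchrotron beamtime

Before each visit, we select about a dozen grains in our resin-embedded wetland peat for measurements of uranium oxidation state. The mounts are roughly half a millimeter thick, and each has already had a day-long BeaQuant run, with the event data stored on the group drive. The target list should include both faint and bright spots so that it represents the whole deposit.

Shortlist only spots whose count rate holds steady through the run.

1. Plot each candidate's events in about 25 equal time bins, early hours included, because the summed image hides changes.
2. Set aside spots that rise for hours and plateau. Mounts over about 100 µm can have air pockets that waste beamtime, and spectra or moving the mount will not reliably catch them.
3. Set aside fading or erratic spots, since dust and electronic discharges behave that way.
4. Hold spots with very few counts in reserve, because their apparent flatness proves little.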